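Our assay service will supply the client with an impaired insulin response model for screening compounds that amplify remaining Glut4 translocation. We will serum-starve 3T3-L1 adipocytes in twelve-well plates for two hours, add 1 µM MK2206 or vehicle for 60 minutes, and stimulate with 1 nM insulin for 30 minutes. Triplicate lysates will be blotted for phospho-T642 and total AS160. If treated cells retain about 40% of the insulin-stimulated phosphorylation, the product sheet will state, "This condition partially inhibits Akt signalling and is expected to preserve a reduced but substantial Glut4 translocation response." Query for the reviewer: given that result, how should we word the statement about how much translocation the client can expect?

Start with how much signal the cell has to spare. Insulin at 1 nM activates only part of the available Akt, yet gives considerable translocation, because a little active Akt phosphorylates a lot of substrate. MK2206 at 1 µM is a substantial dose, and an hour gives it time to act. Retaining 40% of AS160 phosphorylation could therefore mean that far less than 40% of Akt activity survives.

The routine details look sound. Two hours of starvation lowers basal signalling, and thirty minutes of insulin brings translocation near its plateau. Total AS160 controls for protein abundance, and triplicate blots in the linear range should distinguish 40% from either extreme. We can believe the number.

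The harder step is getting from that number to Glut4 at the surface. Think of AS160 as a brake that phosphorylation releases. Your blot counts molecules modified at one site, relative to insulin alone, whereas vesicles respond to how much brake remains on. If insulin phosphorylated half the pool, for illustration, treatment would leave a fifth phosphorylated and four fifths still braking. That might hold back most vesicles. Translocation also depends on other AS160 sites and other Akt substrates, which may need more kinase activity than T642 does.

This argument does not tell us whether translocation is merely weakened or gone, and the client needs something left to amplify. So where does 1 µM sit on the dose-response curve for translocation itself? On the slope, there would be a response to screen. At the bottom, useful compounds could appear inactive, however convincing the band looked.

No arithmetic on the blot can place it. The answer comes from a limited set of measurements in 3T3-L1 cells, where half-maximal inhibition at this insulin concentration tends to need less than about 0.1 µM. By 1 µM, surface Glut4 is usually back at basal although considerable T642 phosphorylation persists. The brake picture is one possible explanation, but the mechanism is unknown, and not every laboratory sees the same degree of block.

Write, "Although some AS160 T642 phosphorylation remains, this condition is expected to block essentially all insulin-stimulated Glut4 translocation and is probably unsuitable for screening amplifiers of a residual response." Check that forecast with a surface Glut4 assay against basal and insulin-only wells before the sheet goes out.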